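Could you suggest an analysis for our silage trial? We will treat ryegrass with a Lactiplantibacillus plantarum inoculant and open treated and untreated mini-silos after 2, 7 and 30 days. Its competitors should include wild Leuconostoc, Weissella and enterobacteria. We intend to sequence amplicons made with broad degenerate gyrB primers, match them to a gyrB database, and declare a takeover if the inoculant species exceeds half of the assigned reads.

Add parE to your database before discarding anything. These primers also amplify it in Firmicutes, and it may supply most of your Leuconostoc and Weissella reads. Dropping it can shrink competitors severalfold and fake a takeover.

Calculate each species' abundance as its gyrB plus parE reads over all reads of both genes, without halving. Summing might not improve accuracy, and Leuconostoc can stay low, so check summed and gyrB-only profiles against a mock silage community, distrusting species still severalfold off. Judge takeover from the sums unless they match the mock worse.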